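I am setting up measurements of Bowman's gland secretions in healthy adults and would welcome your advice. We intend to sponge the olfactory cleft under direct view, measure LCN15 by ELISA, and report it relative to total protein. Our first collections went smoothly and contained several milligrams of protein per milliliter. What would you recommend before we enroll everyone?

Switch to head-down lavage, and expect about tenfold higher LCN15 relative to protein. Your sponges may hold mostly respiratory mucus despite their careful placement and generous yield.

Each participant kneels with their forehead on the floor while 1 mL of saline, warmed to 37°C, rests in one nostril for a minute. Collect the runoff on standing. Dividing by total protein removes the dilution.

Since supporting data are few, confirm the gain yourself. Divide each method's LCN15-to-protein ratio by the ratio from a ten-minute nostril sponge, and favor the higher result.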